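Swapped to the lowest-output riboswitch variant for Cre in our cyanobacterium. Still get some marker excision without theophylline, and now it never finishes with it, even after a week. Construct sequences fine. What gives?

Most likely the weaker riboswitch cut induced Cre too far to clear every chromosome copy. A weaker switch isn't necessarily tighter, and any leak shows because excision is irreversible and accumulates.

1. Return to the stronger variant, but introduce Cre only when you want excision, on a curable plasmid. Leakiness then hardly matters.
2. Drop the antibiotic for the floxed marker during induction, if you haven't, since it selects for unexcised copies.
3. Induce with fresh 1 to 2 mM theophylline, subculturing every two or three days, then streak out. Bulk PCR can hide fully excised cells.

Test a dozen colonies by PCR first, as you may already have a clean one. If all stay mixed even with stronger Cre, check whether excision disrupts something essential. If Cre must stay resident, add a repressible promoter upstream of the stronger riboswitch, or use a reporter in your strain to find a variant with both low leak and enough induced output.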